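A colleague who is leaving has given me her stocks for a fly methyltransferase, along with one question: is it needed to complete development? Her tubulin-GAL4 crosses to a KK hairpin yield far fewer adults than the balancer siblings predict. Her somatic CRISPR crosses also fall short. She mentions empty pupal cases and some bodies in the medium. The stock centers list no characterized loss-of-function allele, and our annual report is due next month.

What do I actually know? Two reagents reduce the adult count. Death is such a common response to insult that each could cause it by its own unintended route, even if the gene is dispensable. The report can describe their effects, but it must call the requirement unconfirmed.

Those empty cases also suggest that some missing flies eclosed and then got stuck. From here on I will invert vials before eclosion and count immobile adults separately.

A cheap preliminary check is to compare 25°C, 29°C, and 29°C plus Dicer-2, including hairpins for genes that flies can do without. Boosting RNAi invites artifacts, so I will be wary if losses need the full boost or turn up with those controls.

The deciding experiment is a heritable knockout. Her four-guide stock, combined with nos-GAL4 and UAS-Cas9, should supply deletions from a few dozen founders. After checking the locus for a surrounding gene that cuts might affect, I will keep two independent alleles whose sequences show a frameshift and loss of essential coding sequence. Crossing the two balanced stocks should give about one trans-heterozygote per two balancer adults if the gene is dispensable. I will test that at her temperature, alongside control crosses.

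Should the nulls die as her flies did, I will claim a requirement and try a rescue construct. Should they emerge and walk, I must still separate compensation from artifact. That means putting the driver and hairpin into the null background, with a wild-type version in parallel. I will divide the knockdown-to-sibling ratio in nulls by that in wild type, and get a confidence interval for this odds ratio from Fisher's exact method. Compensation should restore survival in nulls. If the hairpin kills them anyway, it is acting on something else. A very wide interval calls for more flies.

That result will cover only this hairpin, so the guides get their own crosses. Normal nulls would also leave conditional defects possible.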